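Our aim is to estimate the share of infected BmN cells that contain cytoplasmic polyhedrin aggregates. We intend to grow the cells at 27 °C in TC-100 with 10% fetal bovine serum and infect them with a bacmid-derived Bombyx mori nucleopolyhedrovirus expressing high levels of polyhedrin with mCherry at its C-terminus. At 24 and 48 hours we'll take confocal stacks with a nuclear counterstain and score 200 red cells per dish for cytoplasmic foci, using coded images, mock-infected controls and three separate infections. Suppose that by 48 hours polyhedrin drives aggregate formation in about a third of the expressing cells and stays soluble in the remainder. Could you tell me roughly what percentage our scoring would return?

The straightforward expectation is about 33%, since you are scoring only red cells and a third of those contain polyhedrin-driven aggregates.

That figure would be too high if mCherry formed its own foci in the other two thirds, and mock-infected cells couldn't reveal this because they express no tag. The tag would need to cluster in a sizeable share of cells, though. Unlike its tetrameric ancestor DsRed, mCherry is monomeric and generally stays diffuse even at baculovirus expression levels. It can accumulate in lysosomes as small puncta, particularly over prolonged expression, but very late viral expression is only getting under way at around 24 hours, leaving roughly a day for that. I'd expect little contribution next to bright polyhedrin aggregates, and your counterstained stacks will separate cytoplasmic foci from nuclear material.

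With 200 cells, sampling alone gives a range of roughly 27–40% per dish, with some additional variation between infections. The 24-hour figure will probably be lower. At 48 hours, your scoring should return about a third.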